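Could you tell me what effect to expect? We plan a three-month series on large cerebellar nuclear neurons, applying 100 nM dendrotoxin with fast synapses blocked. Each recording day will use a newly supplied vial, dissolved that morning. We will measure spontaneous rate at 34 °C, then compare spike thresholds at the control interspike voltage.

A series that long raises the question of how long its reagents wait, because prepared solutions can lose activity even in the cold. Frozen dendrotoxin aliquots may do so within weeks, for unknown reasons, making Kv1 channels look less important than they are. That is why a null from stock over about four weeks old needs a positive control or a fresh repeat.

For that to happen, though, the solution has to be stored. Yours will be only hours old on the last day, just as on the first.

Go ahead as planned. Expect spontaneous firing to rise by roughly 15 to 20 percent and threshold to fall by about 1.5 to 4 mV. Measure rate without injected current, then match interspike voltage as you propose and average at least 50 spikes per condition.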